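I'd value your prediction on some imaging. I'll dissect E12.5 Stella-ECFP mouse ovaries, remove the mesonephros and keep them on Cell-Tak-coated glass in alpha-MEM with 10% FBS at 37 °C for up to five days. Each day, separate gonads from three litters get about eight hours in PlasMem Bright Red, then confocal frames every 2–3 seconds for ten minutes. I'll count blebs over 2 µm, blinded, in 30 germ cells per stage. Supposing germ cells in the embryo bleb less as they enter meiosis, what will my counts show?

Your counts should fall, with the most blebs per germ cell in the earliest cultures and fewer over roughly days two to four. By E12.5 the ovary can carry its germ cells into meiosis in serum-containing medium without the mesonephros. Entry spreads from anterior to posterior, so I'd expect a gradual decline, with a mixture of active and quiet cells at intermediate stages.

I do wonder whether culture itself could cause blebbing, since later stages have also spent longer in the dish. To hide the decline, though, it would have to add more and more blebs as the days pass, enough to replace those lost through development. That seems unlikely here. These ovaries are small enough to be supplied by diffusion, five days is an ordinary culture period, and the germ cells stay among their usual somatic neighbours. Each gonad is also stained and imaged only once, in the same way, so dye exposure and light damage don't accumulate across stages. Absolute counts may differ from those in the embryo, but the downward trend should come through.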